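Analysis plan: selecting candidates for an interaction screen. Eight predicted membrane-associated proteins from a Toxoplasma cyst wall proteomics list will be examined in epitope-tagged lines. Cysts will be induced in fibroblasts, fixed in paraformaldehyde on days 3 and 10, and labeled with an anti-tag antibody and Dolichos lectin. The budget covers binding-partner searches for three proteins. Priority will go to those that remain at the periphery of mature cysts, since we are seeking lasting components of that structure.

Most people would stain all eight with detergent in every buffer and drop those lacking a day 10 rim. That could discard good candidates, because such processing artifactually removes peripheral GRA5 staining from mature cysts.

Each line will therefore receive three treatments at both ages: a single 10-minute exposure to 0.01% saponin followed by detergent-free buffers, 0.01% saponin throughout, and 0.2% Triton X-100 throughout. Serum and imaging settings will be matched, and rims will be scored blind. Day 3 walls will be assessed in continuous saponin, since the short exposure leaves them unstained by the lectin.

If a rim survives the short exposure but vanishes with continuous detergent, the loss is an artifact and the candidate stays eligible. If it also holds in continuous saponin, that buffer is acceptable at that age. If it declines with age even after brief treatment, we will test for real movement using a fluorescent tag without detergent. If interior puncta appear only with stronger treatment, we will record a possible matrix pool.

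The three places will be awarded on day 10 rim scores after brief permeabilization.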